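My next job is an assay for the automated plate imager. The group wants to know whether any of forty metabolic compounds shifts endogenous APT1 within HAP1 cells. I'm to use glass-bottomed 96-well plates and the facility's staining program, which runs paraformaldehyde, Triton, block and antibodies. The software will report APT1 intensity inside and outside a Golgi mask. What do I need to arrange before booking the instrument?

The imager will measure whatever fluoresces, so first I need evidence that the fluorescence is APT1. Going by bench experience, Triton staining is likely to miss the endogenous protein. SDS and heat reveal mainly mitochondrial staining in fixed HAP1 cells, which also makes a Golgi mask a poor default. The familiar Golgi and plasma membrane picture is caused by a C-terminal mCitrine tag on overexpressed APT1.

Not every lab gets the same result, so I'll pilot both treatments on control and APT1-depleted wells. That takes two plates, one of which must tolerate heating.

1. I'll fix both in 3% paraformaldehyde for 20 minutes at 37°C and wash three times in PBS.
2. I'll quench for 10 minutes in 50 mM ammonium chloride and wash three more times.
3. One plate gets 0.1% Triton for 5 minutes. The other gets 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, which I'll try at room temperature. It then goes to 95°C for 5 minutes with the cells covered by liquid.
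4. After three washes, both are blocked overnight in 0.5% BSA in PBS.
5. I'll add rabbit anti-APT1 (Abcam 91606, 1:500) with mouse anti-TOM20, followed by the secondaries. Each incubation lasts 30 minutes at room temperature and ends with three washes.
6. I'll image control and depleted wells at matched settings.

I'm looking for signal that depletion removes. If the Triton plate has it, the facility's program stays. If only the heated plate has it, the assay uses retrieval. Should both have it in different places, fractionation will decide the location. Should neither have it, I'll blot to confirm expression and depletion, then try another antibody.

I'll book the pilot first, draw the masks around the specific signal, and put depleted wells on every compound plate.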